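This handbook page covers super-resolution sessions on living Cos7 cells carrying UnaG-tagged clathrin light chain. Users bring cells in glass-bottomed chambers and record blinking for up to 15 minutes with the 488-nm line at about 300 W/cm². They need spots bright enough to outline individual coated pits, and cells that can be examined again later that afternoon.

1. Prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, to absorb enzyme-generated acid.
2. Immediately before recording, mix in 560 µg/mL glucose oxidase and 400 µg/mL catalase. Do this despite hypoxia worries: with oxygen present, UnaG darkens about five times sooner, spots are fainter, and long exposures stall cells.
3. Include 0.3–1 µM bilirubin, which replaces oxidized ligand and keeps molecules blinking.
4. Afterwards, restore growth medium. Protected cells should live at least three more hours, but evidence is narrow, so check their internal motion against unlit neighbours.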